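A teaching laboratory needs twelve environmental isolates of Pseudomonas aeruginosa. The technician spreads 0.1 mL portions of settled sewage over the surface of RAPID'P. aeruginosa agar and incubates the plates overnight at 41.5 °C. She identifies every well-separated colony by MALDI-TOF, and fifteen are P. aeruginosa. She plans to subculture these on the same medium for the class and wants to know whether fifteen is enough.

Colonies on a spread plate arise from cells growing in direct contact with the selective agar. Colonies on a filtration membrane have not passed that test. From effluent membranes, roughly a quarter of presumptive colonies fail when restreaked directly on this medium, and nearly all the failures are other species. Here, however, no membrane separated the cells from the agar, and identification did not depend on colour. The technician needs neither an extra screening round nor an allowance for that loss. She should subculture the fifteen as planned and keep twelve.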